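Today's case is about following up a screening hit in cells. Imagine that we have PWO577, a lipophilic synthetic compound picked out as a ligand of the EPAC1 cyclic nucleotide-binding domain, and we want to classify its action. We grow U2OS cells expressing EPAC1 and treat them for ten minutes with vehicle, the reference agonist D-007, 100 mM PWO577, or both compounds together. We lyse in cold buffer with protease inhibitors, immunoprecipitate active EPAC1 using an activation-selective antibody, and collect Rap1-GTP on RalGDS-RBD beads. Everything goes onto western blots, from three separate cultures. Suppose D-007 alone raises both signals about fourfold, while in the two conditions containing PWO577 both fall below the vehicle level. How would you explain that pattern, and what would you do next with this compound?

We might be tempted to call PWO577 an antagonist, or even an inverse agonist, since it blocks D-007 and lowers basal activity. But we need to look at the dose. For a molecular weight of roughly 300 to 500, 100 mM means 30 to 50 grams per litre, far beyond what a lipophilic compound will dissolve to in medium. Even a 1 M stock would bring 10% solvent with it.

We should expect precipitate, aggregates, damaged membranes and unfolded proteins, all possible within ten minutes. Denatured EPAC1 could lose its antibody epitope, while injured cells would lose protein and GTP. Both signals would then fall below vehicle, with or without agonist, and would do so in all three cultures.

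The pattern is therefore most likely nonspecific damage, and we cannot classify PWO577 from it. We should check whether 100 µM was intended, measure solubility, and repeat across roughly 0.1 to 100 µM within that limit, with matched solvent, viability measurements, total EPAC1 and Rap1 blots, and a thermal stability test for unfolding.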